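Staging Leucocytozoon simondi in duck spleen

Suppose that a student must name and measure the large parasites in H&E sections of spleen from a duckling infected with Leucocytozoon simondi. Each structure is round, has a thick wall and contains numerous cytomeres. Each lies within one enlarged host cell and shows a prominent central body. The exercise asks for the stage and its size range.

These structures are megalomeronts. The deciding feature is the central body, which is the enlarged nucleus of the host cell in which the parasite develops.

More work is needed when a thick-walled structure shows no central body. The knife may simply have missed it, but parasites clustered within a blood vessel can give a similar picture, with the vessel wall imitating a capsule. That appearance is known from just a few tawny owls carrying lineage lSTAL5, and its occurrence in other birds remains an open question. It calls for a smooth muscle actin stain, a search for vascular features and further levels.

Here, every structure already shows a central body within one enlarged host cell, which is exactly what further levels would be cut to find. Neither additional sections nor an actin stain is needed to name the stage.

Measure the longest diameter and the diameter perpendicular to it with a calibrated scale, and state whether the wall is included. Give the range and the number measured, and report the structures as megalomeronts.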